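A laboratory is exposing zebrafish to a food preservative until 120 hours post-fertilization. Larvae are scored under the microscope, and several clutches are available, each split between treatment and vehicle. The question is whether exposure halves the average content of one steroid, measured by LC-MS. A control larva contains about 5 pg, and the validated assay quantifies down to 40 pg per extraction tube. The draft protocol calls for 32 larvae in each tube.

The right number follows from how signal arises. If each larva contributes an amount q, a tube of n larvae contains nq. Measurement requires this to exceed the quantification limit L. Dividing the result by n gives the mean and discards the differences between animals.

That loss is a poor trade when one larva already supplies enough signal. In untargeted work on a sensitive Q-TOF, one larva of this age in 500 µL can match ten in quality-filtered features, so pooling may merely blend distinct phenotypes. Individually scored larvae are the default there, although laboratories report mixed outcomes and should check with one, two and ten per tube.

Here, however, q is 5 pg and L is 40 pg. One larva supplies an eighth of the minimum, so there are no usable individual values for pooling to hide. The question also concerns an average, which a pool provides.

Let f be the fraction remaining after treatment and s a safety factor. Requiring nfq ≥ sL gives:

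n ≥ sL / (fq)

With f = 0.5 and a twofold margin, n ≥ (2 × 40) / (0.5 × 5) = 32. The draft is right, and the work proceeds as usual.

1. Confirm that a trial pool of 32 controls reads comfortably above the limit, and check spike recovery in that much tissue.
2. Collect 32 survivors at random for each tube, recording deaths and abnormalities.
3. Prepare treated and vehicle pools from each of several clutches.
4. Add internal standard, extract by the validated procedure, and run with blanks, calibrators and quality controls.
5. Divide each measured amount by 32 and compare treatment with vehicle within clutches, counting each independent pool as one observation.

The result estimates mean steroid content among survivors. It makes no claim about any particular larva, and the laboratory's question needs none.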